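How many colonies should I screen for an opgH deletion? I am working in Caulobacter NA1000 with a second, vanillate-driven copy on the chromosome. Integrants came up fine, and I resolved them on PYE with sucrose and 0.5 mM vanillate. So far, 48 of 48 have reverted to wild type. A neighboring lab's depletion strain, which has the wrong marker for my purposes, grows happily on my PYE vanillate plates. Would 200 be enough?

All-revertant plates arise when cells headed for the deletion are lost along the way while wild-type recombinants survive. With opgH, that can happen in PYE even under induction, possibly through low osmolarity, so 200 may give you nothing either. Your neighbor's strain shows only that those plates support an established mutant. Go back to the transformation and substitute M2G plus 0.5 mM vanillate everywhere, including the recovery broth, outgrowth and sucrose plates. Expect slower colonies, and check about 24 that have lost kanamycin resistance. Use M2G again whenever you modify the resulting strain.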